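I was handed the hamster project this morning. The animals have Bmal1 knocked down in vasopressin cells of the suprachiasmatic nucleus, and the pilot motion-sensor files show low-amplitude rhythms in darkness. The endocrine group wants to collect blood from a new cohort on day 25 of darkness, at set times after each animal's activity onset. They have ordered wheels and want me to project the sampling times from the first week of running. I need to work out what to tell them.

I can't assume there will be an onset by day 25. Mice without Bmal1 in these cells usually stay faintly rhythmic in home-cage movement, but most lose rhythmic wheel running after 10–20 dark days. Swapping assays would worry me less with a robust clock. Labs disagree, and hamsters may differ, so I'll check first with four weeks of simultaneous wheel and motion recording. I'll compare each animal's first-week and fourth-week chi-square periodograms, confirming that controls pass and everyone still runs. We'll schedule sampling only from a readout that remains rhythmic late.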